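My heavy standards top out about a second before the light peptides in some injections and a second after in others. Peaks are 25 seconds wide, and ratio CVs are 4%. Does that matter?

No, that's fine. A second is only 4% of your peak width, and ratio CVs of 4% show that the quantification is working well.

The shift is most likely just sampling and noise. Light and heavy are measured at slightly different moments in a targeted cycle, and the top of a peak is nearly flat, so a small fluctuation can move the apparent apex by one scan in either direction. A real isotope effect would have a consistent direction, as when deuterated standards elute slightly early. Standards labelled with carbon-13 and nitrogen-15 essentially co-elute with the light peptide.

Keep quantifying by area with the same integration boundaries for both, which Skyline does by default. About eight to ten points across the peak is enough, meaning a cycle time of roughly 2.5 to 3 seconds or less for yours.

I'd only look again if a particular peptide developed a consistent offset of several seconds, a shoulder in one channel, or fragment ratios that differed between light and heavy, as those suggest interference. Otherwise, carry on with the method as it is.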